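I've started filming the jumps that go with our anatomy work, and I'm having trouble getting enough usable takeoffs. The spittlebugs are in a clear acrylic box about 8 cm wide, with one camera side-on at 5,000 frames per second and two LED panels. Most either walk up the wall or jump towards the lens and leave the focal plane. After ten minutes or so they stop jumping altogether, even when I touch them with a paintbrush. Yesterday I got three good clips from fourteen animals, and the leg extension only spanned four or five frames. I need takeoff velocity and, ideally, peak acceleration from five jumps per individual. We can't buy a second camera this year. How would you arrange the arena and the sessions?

I would film them one at a time from a small perch in a narrow lane, and raise the frame rate. Extension lasts about a millisecond, so 5,000 frames per second gives takeoff velocity and mean acceleration, but no reliable peak.

1. Build a lane about 15 mm wide and 10 cm long, across the camera's view, with soft mesh at the end. Coat the walls with Fluon to discourage climbing, leaving the filming window clear.
2. Use a balsa or plant stem perch about 4 mm wide, which aligns the insect and gives its spines grip.
3. Mount a mirror above at 45 degrees to correct for sideways jumps. Backlight, stop down to about f/8, and calibrate both views.
4. Crop the sensor to reach 20,000 frames per second if possible, with exposures of 20 µs or less and an end trigger.
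5. Keep animals on their host plant and light them only for takes, since heat, drying and habituation are the likely reasons they stop. Check the perch temperature.
6. Prompt from behind, allow two or three attempts within five minutes, then rest each animal for half an hour. Collect five jumps over two days if necessary, recording order and body mass.

If the camera cannot go faster, fit velocity over the first ten airborne frames and divide by extension time, reporting mean acceleration with roughly 20 to 25% timing uncertainty.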